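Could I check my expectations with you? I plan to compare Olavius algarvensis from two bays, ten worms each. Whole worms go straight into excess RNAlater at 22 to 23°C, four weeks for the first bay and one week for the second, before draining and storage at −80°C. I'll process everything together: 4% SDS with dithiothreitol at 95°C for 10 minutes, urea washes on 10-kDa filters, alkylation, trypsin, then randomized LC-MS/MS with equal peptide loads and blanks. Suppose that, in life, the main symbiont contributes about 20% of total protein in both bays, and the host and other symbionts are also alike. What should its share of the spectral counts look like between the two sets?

RNAlater is essentially a very concentrated sulfate salt solution. It penetrates a worm as thin as Olavius quickly and precipitates its proteins in place, proteases included, which largely halts both digestion and microbial growth. Hot SDS and dithiothreitol later bring those proteins back into solution.

The one thing I'd pause over is the extra three weeks at room temperature, since storage time coincides with bay. Could slow degradation look like a site difference? To shift the symbiont's share, it would have to remove a substantial amount of protein, and do so unequally between symbiont and host. Both sit in the same excess of salt, with their proteases suppressed. Also, you're measuring tryptic peptides, so an occasional nick in a protein hardly matters, and summing over hundreds of proteins dilutes the effect of a few fragile ones.

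So I'd expect about the same share in both sets, roughly 20% as far as spectral counts track protein mass, with any storage effect small beside the variation among worms. Your plan is fine as it stands.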